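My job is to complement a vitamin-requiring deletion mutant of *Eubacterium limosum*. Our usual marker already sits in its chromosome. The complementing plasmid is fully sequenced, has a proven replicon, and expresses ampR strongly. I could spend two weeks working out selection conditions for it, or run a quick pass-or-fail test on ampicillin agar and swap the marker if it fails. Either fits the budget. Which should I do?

A damaged cassette is what most people would fear in an inherited plasmid, but the sequence rules that out.

What bothers me is that the quick route treats its two outcomes as equally informative. A pass would show that I have a working method. A fail would exclude just one way of using the gene, while I'd be acting as though it excluded them all.

And I should expect a fail, because ampR doesn't protect this organism on ampicillin plates. I'd then rebuild a plasmid that is probably fine. The same gene does protect in ampicillin broth, up to about 5 µg/ml, and it allows selection on carbenicillin agar at about 15–25 µg/ml. Carbenicillin is the more stable drug, though that isn't known to be the explanation.

So I'll take the two weeks, and judge ampR only after trying the analogue and liquid culture. Most plates will go to carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, since a jump from 10 to 30 could skip the whole window. I'll find the lowest dose that fully stops the plasmid-free mutant, then plate fresh transformants at and just above it, beside a no-DNA control, and check colonies for the plasmid. With a confirmed clone, I'll titrate both drugs in broth from 0.5 µg/ml upward to choose a separate maintenance dose.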